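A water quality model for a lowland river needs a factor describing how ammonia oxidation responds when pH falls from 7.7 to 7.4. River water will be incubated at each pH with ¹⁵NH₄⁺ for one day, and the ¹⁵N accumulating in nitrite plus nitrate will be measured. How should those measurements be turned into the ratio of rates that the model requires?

Measure ammonium's concentration and ¹⁵N fraction at both the beginning and the end of each treatment. The need for this follows from how labeled product forms.

Let R be a steady oxidation rate and f(t) the ammonium ¹⁵N fraction above natural abundance. Tracer enters nitrite plus nitrate at R × f(t). If product losses are negligible, the amount accumulated after time T is

P = R × T × m,

where m is the time average of f. The conventional estimate substitutes the starting value f₀, giving

R(apparent) = P / (T × f₀) = R × m/f₀.

Release of unlabeled ammonium makes m smaller than f₀. Writing D = m/f₀, the comparison becomes

Apparent ratio = true ratio × D(acidified) / D(control).

Equal dilution cancels. Unequal dilution changes the ratio, and replication cannot remove it because a treatment's bottles share the bias.

The first remedy to try is thus to estimate m for each treatment and calculate R = P / (T × m). For a roughly linear decline, m is approximately (f₀ + f(T))/2. A difference that outlasts this recalculation is not accounted for by dilution.

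There is a practical reason to check the river. In one lake, and possibly elsewhere, mild acidification lowers the conventional estimate by 10–15% with no decrease by ¹⁵NO₂⁻ isotope dilution. The algebra shows one way this could happen without proving that it is the cause.

If f cannot be measured and oxidation runs near 0.5 µM per day, compare methods instead. At each pH, prepare bottles with 1 µM ¹⁵NH₄⁺ plus 1 µM unlabeled nitrite, and others with 1 µM ¹⁵NO₂⁻ plus 1 µM unlabeled ammonium. Follow nitrite and nitrate concentrations and ¹⁵N fractions at about 0, 5, 17 and 30 hours. A decline in both supports the effect, while a mismatch leaves it unresolved.

Give the river model the recalculated ratio, and adopt a value below one only after reproducing the decrease in another water collection.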